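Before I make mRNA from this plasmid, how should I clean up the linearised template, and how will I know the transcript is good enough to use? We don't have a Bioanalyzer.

A PCR purification column is usually all you need. Digest 5 to 10 µg of plasmid and confirm complete cutting on a gel, since circular template gives overlong transcripts. Purify, add an extra dry spin to remove ethanol, and elute in about 20 µl of RNase-free water. If you suspect RNase carryover from the miniprep, use proteinase K (100 to 200 µg/ml with 0.5% SDS, 30 minutes at 50°C), then phenol/chloroform extraction and ethanol precipitation.

A gel and a NanoDrop are enough to check the transcript. After DNase treatment and column or LiCl cleanup, look for an A260/280 of about 2.0 and an A260/230 above 1.8. Heat 300 to 500 ng in formamide loading dye at 70°C for five minutes, chill, and run on fresh 1% agarose beside an RNA ladder.

You want one sharp band near the expected size. A downward smear suggests degradation, while extra bands may just be folding, which a formaldehyde gel will settle. If you add the poly(A) tail enzymatically, run an untailed sample alongside and expect a broader, larger product.

A gel won't show capping, so finish with a small transfection and check protein or activity after 6 to 24 hours, using GFP mRNA as a delivery control. Freeze single-use aliquots at −80°C, saving a few as the benchmark for your next batch.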